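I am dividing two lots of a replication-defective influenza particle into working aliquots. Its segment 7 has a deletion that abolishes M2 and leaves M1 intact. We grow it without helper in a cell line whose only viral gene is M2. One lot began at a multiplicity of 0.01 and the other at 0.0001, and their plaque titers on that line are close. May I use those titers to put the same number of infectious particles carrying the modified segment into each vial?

Yes, you can fill the vials by plaque titer. The case that calls for caution is one in which the producer cells replace everything a defective segment contributes to growth. Particles lacking that segment can then form plaques, and after very sparse seeding they probably multiply until the titer badly overstates the useful material.

Your segment 7 is still the only source of M1, which is needed to assemble particles. The cells provide only M2. A particle that loses the segment therefore cannot propagate by itself, however low the starting multiplicity, and each plaque depends on the segment you want to count.

Titrate both lots side by side on the M2 line, using the same cell passage and at least three independent dilution series. Replication matters because plaque assays can vary by nearly half. Calculate the volume for each vial as the desired plaque-forming units divided by that lot's mean titer, and bring all vials to the same final volume. Freeze them together, then titrate a thawed vial from each lot to confirm the labeled value.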